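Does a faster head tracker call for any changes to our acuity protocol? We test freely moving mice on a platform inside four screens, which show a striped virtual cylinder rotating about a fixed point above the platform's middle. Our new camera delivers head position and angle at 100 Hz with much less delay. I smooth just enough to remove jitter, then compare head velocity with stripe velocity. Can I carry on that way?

Best answer: Your traces come from a camera watching a mouse respond to a display that runs independently of it. Fast tracking can cause trouble when it also recenters the cylinder on the head, because the shifting stripes may startle the mouse, whose reaction shifts them again. Those rigs need deliberately slow recentering.

Your cylinder turns about a fixed point, so that feedback cannot occur. Carry on smoothing only for jitter, count the frames in which head velocity matches the stripes, and subtract the chance score from stationary gratings as usual.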